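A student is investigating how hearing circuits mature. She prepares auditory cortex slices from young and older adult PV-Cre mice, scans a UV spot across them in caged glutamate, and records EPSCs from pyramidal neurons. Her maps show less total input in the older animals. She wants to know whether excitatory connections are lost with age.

Uncaging also fires parvalbumin (PV) interneurons, which spike first and apparently silence some presynaptic excitatory cells.

**1. Does less input prove lost connections?**
No. Stronger inhibition could hide intact connections, unevenly across layers.

**2. What should she do?**
She should express halorhodopsin in PV cells and map both ages with and without 593 nm light, from 7 ms before until 60 ms after each flash. She should then compare the silenced maps and report each layer's silenced-to-control ratio.

**3. Why not block GABA-A receptors?**
That causes epileptiform activity, which brief PV silencing avoids.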